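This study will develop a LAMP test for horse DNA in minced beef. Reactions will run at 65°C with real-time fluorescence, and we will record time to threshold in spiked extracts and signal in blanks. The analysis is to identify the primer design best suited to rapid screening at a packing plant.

Candidates will include the untrimmed FIP/BIP pair and versions with F1c and B1c both cut from their 5′ ends to 18, 16, 14 and 12 nt. Testing only standard 20-22 nt stems could miss the optimum, since shorter ones are often faster or cleaner. That benefit is known for one plasmid-borne gene at thousands of copies with guanidine, so we will compare pairs directly in meat extract, including low inputs. We will advance the fastest pair that detects as often as the original and whose worst blank shows minimal signal through 90 minutes.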